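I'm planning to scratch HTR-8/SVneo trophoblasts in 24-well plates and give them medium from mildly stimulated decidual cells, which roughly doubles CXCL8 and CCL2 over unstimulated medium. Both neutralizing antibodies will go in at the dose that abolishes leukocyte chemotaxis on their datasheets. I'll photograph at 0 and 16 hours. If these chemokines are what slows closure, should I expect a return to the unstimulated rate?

Not necessarily. Your dose was chosen to abolish a signal, whereas your hypothesis concerns a modest rise in it. When a response is bell-shaped, abolition skips over the best level and lands on the other poor side of the curve.

With a doubling, only about half the chemokine is surplus, and you would be blocking nearly all of it. Closure may well remain slow, making a correct hypothesis look wrong. The probable reason, on limited evidence, is that trophoblasts need their baseline CXCL8 and CCL2 to migrate, even though an excess holds them back.

A leukocyte assay cannot tell you which dose removes only that excess, and "half" doesn't convert directly into an antibody concentration. Find the dose in your own scratches, using twofold steps from 0.125 to 2 µg/mL plus a zero, shifted to suit your antibodies' potency. Test anti-CXCL8, anti-CCL2 and the mixture in both stimulated and unstimulated medium, each with IgG-matched isotype wells. Keep the steps close, because one doubling can be enough to lose a rescue. Take the lowest dose that approaches the unstimulated isotype rate without slowing the unstimulated wells.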